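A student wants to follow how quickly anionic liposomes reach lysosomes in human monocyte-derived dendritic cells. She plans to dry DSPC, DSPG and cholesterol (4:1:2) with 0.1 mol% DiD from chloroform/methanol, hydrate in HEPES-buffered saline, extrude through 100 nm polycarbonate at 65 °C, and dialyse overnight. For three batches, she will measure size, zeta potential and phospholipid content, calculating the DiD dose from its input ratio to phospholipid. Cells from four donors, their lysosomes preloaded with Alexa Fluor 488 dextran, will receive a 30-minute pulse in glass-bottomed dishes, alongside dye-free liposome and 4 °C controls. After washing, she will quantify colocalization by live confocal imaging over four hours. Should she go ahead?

DiD is commonly used to stain fluid cell membranes, so I first ask whether it will behave in a rigid, saturated, anionic bilayer. Tightly packed lipids can exclude a probe into self-quenching clusters. Here, though, DiD's two eighteen-carbon chains match those of DSPC and DSPG, roughly 29 mol% cholesterol disrupts crystalline packing, and 0.1 mol% is a low loading. Its positive charge should favour retention and is negligible beside roughly 14 mol% DSPG. Extrusion at 65 °C is also comfortably above both lipids' transitions, near 55 °C.

Next I wonder about calculating dye dose from the input ratio. Some DiD could stay on the extrusion membrane, making the true ratio lower. That would matter for absolute uptake or brightness comparisons between formulations. She is following the location of one formulation over time, however, so modest loss would dim the signal without much altering its timing. Dialysis should remove little of such an insoluble dye, and the phospholipid assay accounts for overall lipid loss.

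Could the dye travel separately from the liposomes? Its long chains make exchange slow, and substantial release is most likely after degradation, by which time the arrival she wants to measure has happened. The 4 °C control helps identify surface binding, while dye-free liposomes reveal autofluorescence and any dextran bleed-through.

Dendritic cells take up dextran readily, and their relatively mild endosomal acidification could trouble a pH-dependent lysosome stain. Preloaded Alexa Fluor 488 dextran does not rely on acidity, and live imaging avoids the lipid extraction caused by permeabilization. The 30-minute pulse blurs the earliest events, but still suits trafficking over four hours.

I think she should go ahead as planned. I am fairly confident that these risks are too small to distort her estimate of how quickly the liposomes reach dextran-labelled lysosomes.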